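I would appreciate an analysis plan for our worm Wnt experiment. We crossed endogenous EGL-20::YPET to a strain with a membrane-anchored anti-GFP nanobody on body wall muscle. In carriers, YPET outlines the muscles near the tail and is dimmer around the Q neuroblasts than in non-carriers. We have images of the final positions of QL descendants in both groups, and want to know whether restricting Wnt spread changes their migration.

Go ahead with the nanobody strain and compare positions as usual. The time to doubt such a trap is when a compatible tag is the only evidence that it works. That matters with EGL-17, for example, which can escape the muscle nanobody and calls for its own receptor isoform as the binder. Your ligand visibly collects on muscle and is reduced around the responding cells, so there is no reason to build another strain.

Choose larvae at the same stage, after migration should have ended, and hide their genotypes from the scorer. Record each QL descendant's position relative to fixed landmarks, such as the seam cells. Use non-carriers with the same tagged Wnt allele as controls. Take one average position per animal, compare the groups with a Mann–Whitney test, and report the fraction of animals with anteriorly displaced cells.

Show the ligand images alongside these scores. A shift would support a requirement for normal Wnt spread. Any cells that still arrive correctly may simply have received enough of the remaining ligand.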